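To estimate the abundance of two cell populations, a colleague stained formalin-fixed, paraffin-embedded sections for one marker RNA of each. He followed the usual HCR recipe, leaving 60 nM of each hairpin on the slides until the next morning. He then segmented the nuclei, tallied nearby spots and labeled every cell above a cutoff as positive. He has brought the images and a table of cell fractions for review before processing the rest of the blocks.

Repeat the overnight amplification with each hairpin cut tenfold, to 6 nM. This takes 1 µL of each 3 µM stock in a final volume of 500 µL. Prolonged exposure to the full concentration can leave signal unrelated to the target, probably through hairpin sticking or spontaneous polymerization. The software tallies those dots along with the real ones, so his fractions may be too high.

Cutting the time is the tempting fix, but it sacrifices brightness that he needs against the tissue's own fluorescence. Raising the cutoff risks discarding weakly expressing cells. Dilute hairpins given the whole night reportedly produce less background while still supporting classification by spot count.

That recommendation comes from one group and has no measured effect size, so he should run 20 and 60 nM beside it on serial sections. Every concentration needs its own probe-free control, which will also show how much his original recipe inflates the calls. He should adopt the most dilute condition that still detects known positive cells reliably, then reset his cutoffs and rebuild the table.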